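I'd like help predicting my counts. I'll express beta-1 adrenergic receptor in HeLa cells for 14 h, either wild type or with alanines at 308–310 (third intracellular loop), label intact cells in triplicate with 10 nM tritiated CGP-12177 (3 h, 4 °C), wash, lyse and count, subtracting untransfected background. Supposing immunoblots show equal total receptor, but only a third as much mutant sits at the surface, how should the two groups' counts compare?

The prediction depends on which receptors the ligand can reach. CGP-12177 is hydrophilic and crosses membranes poorly, and incubation at 4 °C essentially stops endocytosis and delivery of new receptor. Because the cells are washed before lysis, the counts report surface binding sites, whereas the immunoblot includes receptor held inside the cell.

One possible complication is that the alanines alter affinity, so that the two receptors are occupied to different extents. However, residues 308–310 lie on the cytoplasmic side, far from the binding pocket, and any change in G protein coupling should have little effect on this ligand's binding. With a dissociation constant of roughly 0.3–1 nM, 10 nM gives about 91–97% occupancy. Even a threefold loss of affinity would leave about 77–92% occupied, a small effect beside a threefold difference in surface receptor.

Another is ligand depletion, which could compress the difference if wild-type cells bound most of the label. An illustrative 0.5 mL incubation contains 5 pmol of ligand, while half a million cells averaging 200,000 surface sites would bind only about 0.17 pmol. Depletion is therefore unlikely to matter at ordinary volumes, as comparing bound with added counts would confirm. Endogenous HeLa receptors and nonspecific binding should be similar across wells and are covered by the untransfected subtraction.

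For comparable cell numbers, the mutant should give about one third of the wild-type background-subtracted counts. If wild type gives 9,000 cpm above background, for example, the mutant should give about 3,000 cpm above background, with the raw ratio somewhat closer to one. Together with equal total receptor on the immunoblots, this would indicate that a smaller fraction of the mutant resides at the surface.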